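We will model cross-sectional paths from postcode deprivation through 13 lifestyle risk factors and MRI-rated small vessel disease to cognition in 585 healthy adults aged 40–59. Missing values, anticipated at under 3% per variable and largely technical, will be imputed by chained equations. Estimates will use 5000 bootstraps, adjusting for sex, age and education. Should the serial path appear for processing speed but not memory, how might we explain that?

Let's start as an axon in the deep white matter, supplied by long, narrow arterioles with little backup. If years of high blood pressure, smoking or inactivity stiffen those vessels, our supply follows demand less well from minute to minute. Our myelin gradually suffers, and signals arrive later and less synchronously. That damage persists through the waiting room, the scan and the cognitive tests, so we are still in the relevant state when measured. A timed task exposes the accumulated delays, whereas a largely intact midlife hippocampus can still store a memory.

Now we can ask whether imputation could manufacture that pattern. If the people with gaps had unusually high risk that their other measurements didn't predict, we would fill in values that were too healthy. But to change the result, the gaps would have to be fairly numerous or concentrated in extreme cases. We expect under 3% per variable, mostly technical, with correlated measures to inform the estimates. Any distortion should be small and is unlikely to create a speed-specific path.

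We should also consider whether the contrast is only a matter of thresholds. A serial effect multiplies several modest coefficients, so one interval could just exclude zero while a similar one just includes it, particularly if healthy participants score near ceiling on memory. Bootstrapping the difference between the two standardised indirect effects tells us how strongly we can claim specificity.

We would explain the result as consistent with deprivation being linked to lifestyle and vascular risk, and through it to early small vessel disease, which slows communication across white matter before it measurably affects memory. That is the expected pattern at 40–59, and the imputation plan is reasonable. Because the data are cross-sectional, we would describe an indirect association, without claiming to have shown the causal order or that memory will remain spared.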